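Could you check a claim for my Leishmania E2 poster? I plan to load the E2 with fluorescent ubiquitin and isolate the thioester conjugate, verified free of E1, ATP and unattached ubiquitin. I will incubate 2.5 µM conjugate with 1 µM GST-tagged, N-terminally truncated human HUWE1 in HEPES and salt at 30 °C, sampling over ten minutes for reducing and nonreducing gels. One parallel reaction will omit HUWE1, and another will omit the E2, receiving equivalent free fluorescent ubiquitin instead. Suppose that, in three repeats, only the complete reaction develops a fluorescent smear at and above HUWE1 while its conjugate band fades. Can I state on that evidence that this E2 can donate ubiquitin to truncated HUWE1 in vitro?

A fluorescent smear could arise without donation from the E2 if ubiquitin were activated by some other route. That would require E1 and ATP, and the conjugate will be verified free of both. The buffer supplies no ATP, and the reaction containing HUWE1 with free fluorescent ubiquitin tests for activity carried in with the ligase. The same control covers labelled ubiquitin simply sticking to HUWE1 or its aggregates.

Fading of the conjugate is weak evidence alone, because thioesters hydrolyse and some E2s modify themselves or build chains. However, those processes would also occur in the reaction lacking HUWE1. The ligase might conceivably stimulate chains that are free or attached to the E2, but these would be expected to form a ladder rising from low molecular weight. A smear starting at HUWE1 is much better explained by attachment to that protein.

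The GST tag could carry some of the ubiquitin, since tagged HECT ligases can modify their own tags. That ordinarily follows transfer to the ligase's catalytic cysteine, so it still reflects donation. For the tag to explain everything, the E2 would have to modify GST efficiently within ten minutes while bypassing the attached HECT domain, which is implausible at 1 µM acceptor.

The remaining question is the linkage. Signal lost on reduction would indicate thioester, whereas persistent signal would fit subsequent autoubiquitination. Either supports the proposed statement, which specifies no acceptor residue and makes no claim about a physiological partnership in Leishmania.

Yes. With that result in three repeats, it can be stated with high confidence that this Leishmania E2 can donate ubiquitin to GST-tagged, truncated human HUWE1 in vitro. The planned controls are sufficient for that claim.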